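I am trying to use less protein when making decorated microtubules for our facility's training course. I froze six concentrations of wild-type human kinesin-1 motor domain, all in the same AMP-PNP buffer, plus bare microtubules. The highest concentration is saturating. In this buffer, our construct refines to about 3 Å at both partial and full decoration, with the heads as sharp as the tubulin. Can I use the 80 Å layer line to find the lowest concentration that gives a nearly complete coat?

Yes, the layer line suits this titration. It understates coverage when a mutation or nucleotide change lets bound heads move around their lattice positions. You have one construct in one nucleotide, and its sharp density at partial and full decoration shows that it binds rigidly. Changes in the line should therefore follow occupancy.

1. Discard damaged filaments, and take equal numbers of segments from each concentration, matching defocus and protofilament number. Do not pick by apparent decoration.

2. Sum the power spectra for each set, subtract the local background, and integrate the 80 Å line.

3. Confirm that the bare microtubules contribute little at that position.

4. Estimate relative occupancy as √(I/I_saturated), where I is the integrated intensity. Remember the square root, because half coverage gives only about a quarter of the signal.

5. Bootstrap over micrographs for error bars, and plot occupancy against concentration.

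Use the lowest concentration that sits reliably on the plateau. You do not need a separate density analysis or a pelleting assay to make this choice.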